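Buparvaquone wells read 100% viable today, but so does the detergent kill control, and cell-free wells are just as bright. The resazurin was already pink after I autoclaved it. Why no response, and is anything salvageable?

Autoclaving almost certainly reduced your resazurin to resorufin, the pink fluorescent product that live cells normally make. Every well therefore started near maximum signal, which explains the bright blanks and kill control. Today's readings say nothing about buparvaquone, and subtracting background won't recover them.

The cells may still be usable:

- If you have a replicate plate without dye, read it with fresh reagent. This is your best option.
- If the dye has only been on for a few hours, spin the plate at about 300 g for five minutes, wash twice and add fresh medium and dye. Treat the result as provisional, since washing loses cells unevenly.
- For a quick answer, do trypan blue counts on the vehicle, top-dose and detergent wells.

For the repeat, discard that batch and dissolve resazurin sodium salt at 0.15 mg/ml in PBS. Sterilise it through a 0.2 µm filter and keep it dark, at 4 °C for a few weeks or −20 °C for longer. It should be deep blue. Add 10 to 20 µl per 100 µl of culture, incubate for two to four hours and read at about 560 nm excitation and 590 nm emission.

Try a few wells first. Cell-free and detergent wells should stay blue while untreated cells turn pink. If medium alone turns pink, check it for contamination or reducing agents.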